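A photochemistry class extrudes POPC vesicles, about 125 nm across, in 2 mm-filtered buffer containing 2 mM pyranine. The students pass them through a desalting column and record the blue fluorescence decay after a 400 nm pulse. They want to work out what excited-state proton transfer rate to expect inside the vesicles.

Start near 5 ns⁻¹, roughly half the bulk rate, and let the fit float. Each dye population initially decays as exp[−(kᵢ + 1/τ)t], where τ is the lifetime without transfer. Summing over signal fractions fᵢ gives k_eff = Σfᵢkᵢ. These fractions follow the dye, not the volume. Tens of millimolar inner-leaflet lipid can therefore plausibly slow much of it, even in a wide lumen. Evidence for binding is indirect, so check anisotropy. External dye pulls the sum toward 9 ns⁻¹, so desalt just before measuring. Measuring surface transfer still requires a tethered probe.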